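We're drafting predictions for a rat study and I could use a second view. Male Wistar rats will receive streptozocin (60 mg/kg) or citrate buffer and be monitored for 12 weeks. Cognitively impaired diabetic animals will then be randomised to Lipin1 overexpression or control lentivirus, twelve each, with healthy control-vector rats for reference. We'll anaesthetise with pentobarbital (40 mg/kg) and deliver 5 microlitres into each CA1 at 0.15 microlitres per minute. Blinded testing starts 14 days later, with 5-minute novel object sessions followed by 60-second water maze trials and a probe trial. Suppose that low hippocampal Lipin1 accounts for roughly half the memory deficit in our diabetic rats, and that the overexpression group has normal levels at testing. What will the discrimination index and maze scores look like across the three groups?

Lentivirus gives sustained expression around the injection site, so restoring Lipin1 should recover the share of memory loss that depends on it while leaving the systemic diabetes in place. Could the injections alter movement enough to imitate that recovery? It is unlikely, because all three groups receive the same surgery, volume and two weeks of recovery, and the key comparison is between randomised, equally diabetic rats. The discrimination index is also a proportion of exploration time, making it fairly insensitive to overall activity.

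I would therefore expect healthy rats to perform best, diabetic control-vector rats worst, and Lipin1 rats roughly halfway between. For illustration, if the discrimination index were 0.40 in healthy rats and 0.10 in diabetic controls, the treated group would score about 0.25. Escape latencies and path lengths should fall fastest in healthy rats and slowest in diabetic controls, with treated rats intermediate. In the probe trial, target-quadrant time and platform crossings should likewise show partial recovery, with individual scores overlapping between adjacent groups.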